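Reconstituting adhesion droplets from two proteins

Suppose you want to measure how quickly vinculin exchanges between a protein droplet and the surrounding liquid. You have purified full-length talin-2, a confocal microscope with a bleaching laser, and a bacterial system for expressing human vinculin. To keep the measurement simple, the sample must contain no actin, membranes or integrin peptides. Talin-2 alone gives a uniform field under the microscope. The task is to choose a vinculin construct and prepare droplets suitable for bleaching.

The usual choice is the "activated" vinculin mutant N773A/E775A, but it gives essentially no droplets here. Vinculin's head grips its tail at two contacts, and this mutant weakens only one. It remains too closed to engage autoinhibited talin and link it into a network. The isolated talin-binding D1 domain also fails, probably because it binds without connecting talin dimers.

1. Disrupt both contacts in full-length human vinculin by combining N773A/E775A in the head with K944Q/R945Q/K1061Q in the tail. This step matters most. A C-terminal SNAP–His tag allows purification and labelling.
2. Keep the dimerisation domain of talin-2 intact. Talin-1 gives smaller droplets. The talin-2 mutation E1772A increases condensation, although that protein does not condense alone.
3. Premix the stocks, then dilute into 10 mM imidazole at pH 7.5, 50 mM KCl, 1 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT and 0.25% methylcellulose (4000 cP), with an oxygen scavenger. Count the salt arriving with the proteins, since condensation is sensitive to it.
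4. Try an equimolar series from 1 to 6 µM as a first guess. Image after one hour at room temperature, and choose a concentration from the total droplet volume.
5. Confirm that the objects are spherical, fuse and recover after bleaching. Compare droplets of equal age, because recovery slows as they mature.
6. Test specificity. Adding A50I to the fivefold mutant blocks talin binding and should abolish droplets. Wild-type vinculin should fail too, and removing talin's dimerisation domain should strongly suppress condensation.

If the field stays uniform, verify the vinculin construct before adding crowder. The five substitutions suffice but may not be the minimum. The requirement was established in low-salt, crowded solution and may differ in other buffers or in cells.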